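A clinician would naturally assume that ticking "previous fracture" in a risk calculator covers the patient's history. But that box combines people with one old break and people with several. The shared estimate is too low for the second group.

A tissue engineer may similarly trust high viability in thawed cartilage microtissues. Yet the surface cells can be dead, probably from an abrupt drop in surrounding protein, and are too few to affect the score much. Each overall number conceals a badly affected subset.

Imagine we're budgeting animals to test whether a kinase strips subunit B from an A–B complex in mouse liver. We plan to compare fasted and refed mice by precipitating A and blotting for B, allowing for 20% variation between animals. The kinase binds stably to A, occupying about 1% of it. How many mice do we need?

Ask first what effect we're trying to detect. Kinase-bound complexes are our high-risk patients, or our thin surface. Unless stripped complexes build up after release, halving B among them gives a 0.5% overall change. Detecting that would take tens of thousands of mice, and an affordable experiment would come back misleadingly negative.

So change the bait before setting the number. Pull down total kinase from milligrams of lysate, check recovery against IgG, and measure B/A in the eluate, with A/kinase to track binding. We don't know the effect size in liver. Pilot a few mice per group, then calculate replication from that ratio's variability and the smallest fall worth detecting.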